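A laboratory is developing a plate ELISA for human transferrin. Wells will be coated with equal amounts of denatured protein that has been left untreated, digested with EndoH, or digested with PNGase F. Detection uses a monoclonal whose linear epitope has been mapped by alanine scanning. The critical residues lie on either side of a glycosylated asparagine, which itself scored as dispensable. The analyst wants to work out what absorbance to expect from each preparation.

Below saturation, signal is roughly proportional to coated protein multiplied by the fraction bound by antibody. Equal coating therefore gives equal signal only if binding is unchanged.

PNGase F converts glycosylated asparagine to aspartate, placing a negative charge between the contacts. Neutral alanine never tested that change. The bound fraction, and hence the signal, can consequently approach zero. EndoH preserves the asparagine, so its wells may stay positive.

Plan for possibly blank PNGase F wells, and verify coating with an antibody against a distant epitope. The charge explanation is unproven, so test it with matched asparagine and aspartate peptides.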